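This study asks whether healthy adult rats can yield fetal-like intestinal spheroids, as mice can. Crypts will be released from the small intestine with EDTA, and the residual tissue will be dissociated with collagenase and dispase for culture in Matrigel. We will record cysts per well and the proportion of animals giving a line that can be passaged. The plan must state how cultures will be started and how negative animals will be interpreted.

A quick conclusion that rats lack these cells could simply reflect how they were plated. In mice, mixing this fraction straight into gel leaves most animals unproductive, whereas letting it attach first makes success usual. That knowledge comes from one laboratory and is not established in rats, so each digest will be divided equally between two formats.

For the attachment format, 24-well plates will receive 150–200 µL Matrigel per well. Once it has set, washed cells will be added in about 250 µL liquid EGF/Noggin/R-spondin medium and incubated for one hour at 37°C. We will then remove the fluid and seal the adherent cells under 100–150 µL Matrigel. The other half will be embedded directly in domes. Both will receive that medium with 10 µM Y-27632 for 48 hours, followed by basal medium.

We will count cysts from about day six and compare formats within each rat. A line will qualify only if it keeps growing without mesenchyme or added growth factors. Failure in domes alone will be attributed to seeding. If both formats fail, we will check attachment before using more animals.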